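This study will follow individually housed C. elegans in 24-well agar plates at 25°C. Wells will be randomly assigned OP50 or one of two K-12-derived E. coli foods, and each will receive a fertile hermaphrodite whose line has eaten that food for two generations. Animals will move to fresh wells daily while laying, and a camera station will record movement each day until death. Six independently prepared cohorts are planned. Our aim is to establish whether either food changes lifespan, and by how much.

Rationale. We expect food to alter mortality mainly before about adult day 10, with survivors on OP50 lasting as long as the others or slightly longer. The logrank test is best suited to a constant mortality ratio. When curves converge or cross, it can fail to detect mean lifespans that differ by about 15%.

Pilot. The evidence for this timing comes from a narrow range of conditions. A separate pilot will check it in wells before the plan is locked. A proportional or late effect would lead us to designate logrank at that stage.

Primary test. Otherwise, we will prespecify the generalized Wilcoxon test. Its statistic is Z = Σw(O−E)/√(Σw²V), summed over death times, where O−E is one group's observed minus expected deaths, V is its variance, and w is pooled survival. Early deaths thus count most. Every cohort will contain all foods, and missing animals will be censored when last seen alive. Each alternative will be tested against OP50 with R's survival package:

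`survdiff(Surv(day, dead) ~ food + strata(cohort), data = pair, rho = 1)`

The two p-values will be Holm-adjusted.

Secondary test. Logrank (`rho = 0`, giving w = 1) will always be shown. The results will not change which test is primary.

Effect size. We will calculate the difference in Kaplan-Meier mean lifespan within each cohort and report the average with a 95% t interval across cohorts. Ages at 75% mortality will also be tabulated. Only the interval will be used to exclude effects of a given size, since a logrank p-value cannot do so and an overall hazard ratio averages away early effects.

Timing. Daily mortality will be computed as −ln(1 − deaths/number at risk), averaged over cohorts and displayed by age on a logarithmic axis. Parallel traces will suggest proportional hazards. If traces repeatedly separate early and then merge, we will conclude that food changes early mortality and make no claim about the rate of aging.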